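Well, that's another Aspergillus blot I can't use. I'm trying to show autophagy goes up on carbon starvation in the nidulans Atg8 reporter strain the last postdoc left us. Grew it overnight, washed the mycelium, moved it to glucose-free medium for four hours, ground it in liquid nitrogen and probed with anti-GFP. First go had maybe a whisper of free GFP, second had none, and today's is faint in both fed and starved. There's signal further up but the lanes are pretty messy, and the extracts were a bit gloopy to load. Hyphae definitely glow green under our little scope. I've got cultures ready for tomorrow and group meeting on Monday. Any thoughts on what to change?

I'd fix the extraction first, since gloopy, messy lanes suggest DNA or polysaccharide is obscuring the result.

1. Tomorrow, use young mycelium, since overgrown controls may already be starving. Wash thoroughly and sample at zero, four and eight hours, with a fresh glucose control.
2. Blot dry, freeze and grind, saving spare powder. Put about 50 mg into 1 ml cold 10% TCA, pellet and wash twice with acetone.
3. Resuspend in SDS sample buffer, adding Tris base if yellow. Heat, sonicate, spin hard and load two amounts of supernatant.
4. Check Ponceau, then probe the whole membrane, ideally alongside untagged and GFP-positive controls.

Check the strain record too: GFP-Atg8 runs near 41 kDa and releases 27 kDa GFP, whereas a tandem tag could release a 55 kDa product.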